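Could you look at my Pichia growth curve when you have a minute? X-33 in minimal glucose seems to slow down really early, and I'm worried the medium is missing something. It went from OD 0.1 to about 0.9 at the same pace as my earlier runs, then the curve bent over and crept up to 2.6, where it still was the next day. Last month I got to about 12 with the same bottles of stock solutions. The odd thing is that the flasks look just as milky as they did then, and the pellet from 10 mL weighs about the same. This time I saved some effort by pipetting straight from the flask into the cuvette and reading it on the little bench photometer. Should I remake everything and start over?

Don't remake anything. With the same pellet weight and milkiness, your cells almost certainly grew normally, and the undiluted samples exceeded the photometer's linear range. It increasingly underreads dense cultures, producing a false plateau.

- To confirm, mix any remaining culture well and dilute it 1:50 in medium. A reading near 0.24 means you reached about 12 again.
- Next time, dilute samples to read between 0.1 and 0.5, blank with the same diluent, and read promptly, since yeast settle.
- Keep the early points for your growth rate, but drop those above about 0.9, which can't be reliably corrected.

You only need to repeat the run if you want the later part of the curve.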